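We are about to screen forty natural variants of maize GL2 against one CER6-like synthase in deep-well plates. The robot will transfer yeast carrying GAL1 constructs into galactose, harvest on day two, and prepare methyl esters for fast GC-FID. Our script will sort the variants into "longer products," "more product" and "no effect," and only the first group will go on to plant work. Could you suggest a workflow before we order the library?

Change the library's promoter before you order it. With two-day galactose induction, variants able to support 30:0 may stop at 28:0 and merely accumulate more product. Your script would then discard the very variants you want.

Have the variants and the synthase placed behind constitutive GPD on high-copy vectors. Transform a wild-type diploid that retains its ELO genes, and program the robot for selective glucose, 30°C and a 72-hour harvest. Do not shorten the run for throughput, because time may matter as much as promoter or sugar.

Support for these conditions comes from only a few maize pairs, so pilot reference GL2 in your plates and in flasks. Use standards to establish that the fast GC program picks up small peaks at 30 carbons and above.

Include empty-vector and synthase-only wells on every plate, along with each variant alone. Have the script report total amount and longest chain independently, calling a hit when the pair exceeds all its controls in length. Confirm hits in a second diploid, and keep "more product" as a temporary label until those variants have been tried in other hosts and regimes.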